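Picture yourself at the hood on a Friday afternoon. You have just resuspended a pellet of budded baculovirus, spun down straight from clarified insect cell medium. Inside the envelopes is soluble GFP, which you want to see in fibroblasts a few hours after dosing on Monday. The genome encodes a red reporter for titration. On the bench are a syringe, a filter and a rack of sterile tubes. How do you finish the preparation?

Aliquot it aseptically and leave it unfiltered, even though it has never been through a membrane. Filtering that concentrate can wreck GFP delivery, possibly by tearing the envelopes, while your red titre stays almost normal and gives you no warning. Culture a little for contamination, and remake the batch if it fails. Next time, filter the dilute supernatant before you pellet. And judge every handling step by how green the cells are at four to eight hours, comparing treated and untreated virus at matched, non-saturating transducing doses.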